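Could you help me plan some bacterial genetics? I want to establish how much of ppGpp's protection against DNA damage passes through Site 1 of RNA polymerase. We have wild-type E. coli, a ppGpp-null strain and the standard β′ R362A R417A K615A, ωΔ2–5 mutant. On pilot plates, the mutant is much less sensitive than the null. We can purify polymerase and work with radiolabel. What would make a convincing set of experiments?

A binding-site mutant reveals a site's full contribution only if it actually disables the site. Yours was designed from low-resolution structures and mainly removes phosphate contacts. Most of the guanine pocket remains, so a dominant route can look minor. Residual binding is plausible but unproven, so include this allele in step 3.

1. Sort the ppGpp contacts in the best elongation complex structure into base, sugar and phosphate groups, and note which each allele spares.

2. Build β′ K615A I619A D622A Q623A, leaving ω intact. This choice matters most. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 contacts the backbone.

3. Before interpreting survival, titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration, Bmax is maximal binding and Kd is the dissociation constant. Expect a wild-type Kd around 17 µM and pocket-mutant binding too weak to fit. Complexes can precipitate above 12.5 µM, making affinities approximate.

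4. Compare wild-type, pocket-mutant and ppGpp-null survival across doses. The pocket mutant should approach the null.

5. Combine the pocket allele with the null background, using doses that leave measurable survival. Sensitivity should not rise. You need this control because the mutant enzyme itself runs slightly faster and pauses less.

6. Confirm that ppGpp no longer enhances pausing in single-round transcription.

7. Check that growth without amino acids and starvation-induced rRNA repression persist. A Site 2 mutant (β′ N680A K681A) should have impaired starvation responses but normal damage survival.

8. Measure lesion removal within 40 minutes of UV exposure, since mutants largely catch up by one hour.

These expectations cover UV, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents need their own tests, and a small remaining gap at low UV doses may reflect additional targets.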